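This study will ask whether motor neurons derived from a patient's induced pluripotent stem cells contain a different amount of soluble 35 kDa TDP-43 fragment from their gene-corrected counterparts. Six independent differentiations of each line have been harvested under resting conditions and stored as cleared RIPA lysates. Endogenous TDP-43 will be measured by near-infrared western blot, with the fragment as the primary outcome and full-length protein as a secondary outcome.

**Detection.** Abcam ab57105 will be our first-choice antibody. The customary Proteintech 10782-2-AP has an overlapping immunogen, but can reveal full-length protein without reliably revealing basal fragment. Even a twofold difference could then be overlooked.

**Validation.** Support for ab57105 is limited, comes from neuroblastoma cells, and is mixed across laboratories. The analyst must therefore compare both antibodies on corrected-line lysate and confirm that the fragment would stay quantifiable after falling by over half. An absent band will prompt a review of the antibody before any biological conclusion. Knockdown will verify band identity if cultures permit.

**Measurement.** We will use 4–12% gels, wet PVDF transfer, primary at 1:1,000 overnight at 4°C, and near-infrared anti-mouse detection. An overexposed view will locate the fragment. Each band will be quantified from unsaturated raw data, with local background subtracted and spill from 43 kDa excluded.

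**Reporting.** Fragment/loading control, fragment/full-length and full-length/loading control will be expressed relative to the corrected line. We will look for agreement between the fragment ratios, and will not attribute a difference to cleavage from these blots alone.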